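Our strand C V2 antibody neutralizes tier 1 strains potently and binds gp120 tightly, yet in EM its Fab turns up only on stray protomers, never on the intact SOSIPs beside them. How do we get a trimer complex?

Try removing the apex-stabilizing N156 glycan from an otherwise stabilized SOSIP. Your Fab may need an occluded-open trimer, whose protomers rotate outward but stay assembled, exposing V2 surfaces their neighbors normally block. Fab on stray protomers need not mean it breaks trimers. More Fab is unlikely to help.

First, test neutralization of an N156 knockout, since a clear gain is the clue to proceed. Check that it binds gp120 from the SOSIP's own strain, too. Reconstruct your Fab-protomer particles and superimpose them on closed and occluded-open models, looking for clashes only in the closed one. To test for dissociation, incubate SOSIP with and without Fab, sample at about 15 minutes, two hours and overnight, and compare by blue native PAGE or SEC. A constant trimer fraction means it is picking up stray material, while Fab-dependent loss calls for short incubations.

Make N156Q, keeping N160. Some N156 mutants bind PGT145 poorly and form more non-native particles, so check binding first and use 2G12 if it is weak and your Env binds 2G12. Follow with SEC and confirm intact trimers by EM. Incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Fixing before binding would lock the epitope away. Image the parent with Fab and the mutant alone as controls.

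Glycan removal may not suffice, so be ready to change background, perhaps to CH505 with a chimeric gp41, E64K and A316W, or a tier 1 strain it neutralizes.

Strong V2 peptide binding would instead suggest a CH58- or CH59-like antibody, which needs strand C refolded as a helix or coil. In that case, or if N156Q fails, use freshly SEC-purified SOSIP that lacks mutations blocking CD4-induced opening, such as DS or A316W. B41 opens readily, if your antibody recognizes it. Add soluble CD4 and 17b Fab at about twofold excess per protomer for an hour or two at room temperature, then your Fab at threefold excess per protomer. Make grids after 15 minutes and two hours, with a control lacking your Fab, and fix as above if complexes fall apart. CD4 displaces V1V2 but doesn't guarantee that it refolds, so screen by BLI first.

Displaced V1V2 is mobile and the Fab may average out, so inspect raw particles. For atomic detail, crystallize the Fab with a V2 peptide or V1V2 scaffold. Superimposing that on a closed trimer should show why it cannot bind, which would also explain the tier 1 neutralization.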